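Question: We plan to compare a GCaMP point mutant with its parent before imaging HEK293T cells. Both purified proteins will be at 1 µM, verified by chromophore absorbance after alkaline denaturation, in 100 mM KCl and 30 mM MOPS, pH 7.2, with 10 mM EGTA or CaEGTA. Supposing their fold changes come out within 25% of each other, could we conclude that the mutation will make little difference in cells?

Best answer: Most people would ask about unequal amounts of mature protein, but your absorbance check covers that. My concern is that you would be declaring a change unimportant after testing it in surroundings much simpler than those where it must work. If its benefit lies in withstanding something, that benefit vanishes when the something is left out.

Cell biologists meet this when testing mammary cells for colony growth in soft agar. Losing the tumour suppressor p53 can seem irrelevant under constant growth supplements, possibly because nothing stresses the cells, yet it matters once the supplements are briefly withheld.

Your proteins are being spared the cytosol's 0.5–1 mM free magnesium, which binds calmodulin. Both fold changes are liable to be inflated, by different amounts, so you could discard the better sensor.

So no, the comparison would be unresolved. Millimolar Mg²⁺ can raise a GCaMP's calcium-free fluorescence severalfold without changing its saturated fluorescence, and one mutation can greatly alter that rise. Read both proteins calcium-free and saturated, each with and without 1 mM free Mg²⁺, allowing for chelation. Rank them by fold change with magnesium, where the gap may be wider or narrower. Then compare them in your cells with ionomycin and a physiological stimulus before dropping either.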